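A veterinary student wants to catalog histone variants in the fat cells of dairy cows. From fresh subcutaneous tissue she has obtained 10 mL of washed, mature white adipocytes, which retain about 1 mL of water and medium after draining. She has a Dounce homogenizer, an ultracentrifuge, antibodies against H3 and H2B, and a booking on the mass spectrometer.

**1. Should she begin with nuclei, as standard histone protocols do?**

No, she should acidify the whole cells. Recovery through adipocyte nuclei can be poor and erratic, and bypassing them may give two or three times as much protein. Purity remains useful because the cells are more than 95% fat and most nonbasic proteins are insoluble in acid. The fat separates as a floating layer once the cells are broken.

**2. What does she do at the bench?**

She adds 0.33 M (0.66 N) sulfuric acid to the drained cells. No ratio is established, so 10 mL is a reasonable start. Only water dilutes the acid:

Final molarity = added molarity × acid volume / (acid volume + residual aqueous volume).

Here, that gives 0.33 × 10 / 11 = 0.30 M.

She homogenizes at once with five strokes, spins at 250 × g for 10 minutes and takes off the oil. She keeps both the pellet and the watery phase, since histones may be in either, and resuspends them together. The mixture goes into a clean tube and rotates slowly at 4°C for 2 hours. Finally, she spins at 100,000 × g for 60 minutes at 4°C and precipitates the supernatant with 25% trichloroacetic acid. A slower spin would need validating.

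**3. How will she know it worked?**

The method rests on narrow experience with human cells, so she must verify it for cattle. A Bradford assay against albumin should show something near 100 µg. Around two-thirds of Coomassie staining should lie in the histone bands, although comigrating globins, ribosomal proteins and fatty acid binding protein can inflate that estimate. She also immunoblots whole cells and extract, matching lanes by cell equivalents, because matching by protein would measure enrichment. Nearly all H3 and most H2B should be recovered. For a thorough variant catalog, she then separates the extract chromatographically.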